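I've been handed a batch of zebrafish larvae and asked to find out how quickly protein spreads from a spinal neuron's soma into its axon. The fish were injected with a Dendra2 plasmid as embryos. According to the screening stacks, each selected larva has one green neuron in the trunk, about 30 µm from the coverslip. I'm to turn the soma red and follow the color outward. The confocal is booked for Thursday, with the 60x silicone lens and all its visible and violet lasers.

My first question is what else the converting beam could mark. Violet light acts on Dendra2 before and beyond the focal plane, which spoils single-cell labeling when expressing neurons are piled together. In that case I would want primed conversion, pairing weak 473 nm with strong 635 nm light.

But these fish each have just one green neuron in the trunk. The surrounding cells may be tightly packed, yet they contain no Dendra2 and cannot turn red. Plain 405 nm conversion is the right choice, and a short pulse will give me a clear starting time.

On Thursday I'll take baseline images in both channels, outline the soma, and expose it briefly at low violet power. I'll settle the dose on a spare larva, aiming for a usable signal with the neuron still looking healthy. Then I'll image with 559 nm excitation straight away to record where the red protein starts. After that I'll collect stacks at fixed intervals for a few hours, subtract background, and plot red intensity against distance along the axon for each time point.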